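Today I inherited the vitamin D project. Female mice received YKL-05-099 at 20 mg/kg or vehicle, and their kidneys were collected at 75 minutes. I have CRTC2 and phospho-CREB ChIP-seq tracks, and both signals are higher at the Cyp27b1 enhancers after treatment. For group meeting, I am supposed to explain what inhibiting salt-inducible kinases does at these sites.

Freeing CRTC2 is expected, but why would phospho-CREB climb? These animals have parathyroids. If the drug raised parathyroid hormone (PTH), I could be seeing a full hormonal response. Reports of that rise conflict, so I'll measure PTH and the suppressor FGF23 over 0.5 to 24 hours, including 75 minutes. I'll also run the unrelated inhibitor SK-124. If it recruits CRTC2 without raising PTH or phospho-CREB, while our drug raises both, I'll call CRTC2 probably direct and phospho-CREB probably hormonal. Blocking PTH would test that reading.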